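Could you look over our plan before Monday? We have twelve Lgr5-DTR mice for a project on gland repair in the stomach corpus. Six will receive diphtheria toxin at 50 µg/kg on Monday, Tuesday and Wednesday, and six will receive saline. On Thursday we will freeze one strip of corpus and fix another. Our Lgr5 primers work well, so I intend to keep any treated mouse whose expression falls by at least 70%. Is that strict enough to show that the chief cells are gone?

That rule could reject every well-ablated mouse. On your schedule, Lgr5 mRNA can remain at control levels with almost no chief cells left. Their loss raises stromal Rspo3, which probably induces Lgr5 in surviving gland and isthmus cells. In situ hybridization picks up those cells too.

Base inclusion on the fixed strip instead.

1. Keep Thursday's harvest, since chief cell markers start returning by the third day after dosing ends.
2. Stain for gastric intrinsic factor (GIF), with GSII lectin and Ki67.
3. Count GIF+ cells per vertically cut gland in matched regions, listing GIF+GSII+ cells separately.
4. Calculate each animal's depletion as 1 − (GIF+ cells per gland ÷ saline mean).
5. Require near-complete basal loss, with intact controls. No cutoff is validated, so refine a starting value of 80–90% in a pilot.

Confirm that the cells are missing histologically and that their neighbors show more Ki67. In the frozen strip, Gif should fall and Rspo3 should rise. Evidence for the Lgr5 effect is limited and varies between labs, so compare Lgr5 with your own counts.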